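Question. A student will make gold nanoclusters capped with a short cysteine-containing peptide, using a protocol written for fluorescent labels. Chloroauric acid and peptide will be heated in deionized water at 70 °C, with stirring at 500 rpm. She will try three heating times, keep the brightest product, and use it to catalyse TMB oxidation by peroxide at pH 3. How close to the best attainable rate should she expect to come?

Model answer. Both her starting method and her selection rule reward a property other than the one she needs. Optimising a stand-in helps only if it tracks the real goal, and no search can reveal the influence of a variable that stays fixed throughout.

Brightness is her stand-in, and an important fixed variable may be the acidity of the growth mixture, which contains chloroauric acid and no added base. With glutathione as the cap, the luminescence recipe runs near pH 2, while synthesis at pH 10 gives similarly sized clusters with around 30 times the peroxidase-like activity. Changes in ligand bonding or gold oxidation state are possible explanations. She should therefore suspect that even her best product will be needlessly slow, making the peptide seem a poor ligand for catalysis. The size of any shortfall cannot be predicted, because another ligand may respond differently.

She can find out by varying synthesis pH directly. Alongside an unadjusted control, she should bring small reactions to about pH 5, 7, 9, 10 and 11 with NaOH before heating them for the same time. After purification, each should be assayed at equal gold concentration in the same pH 3 TMB mixture. She should keep the batch with the steepest initial rise at 652 nm above a cluster-free blank, however dimly it glows.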